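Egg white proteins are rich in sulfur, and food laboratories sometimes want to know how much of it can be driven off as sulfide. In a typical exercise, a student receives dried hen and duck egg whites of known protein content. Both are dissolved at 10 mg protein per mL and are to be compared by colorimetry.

Most beginners reach for a reductant such as ascorbate. None is needed, because alkali itself liberates sulfide, and ascorbate greatly reduces recovery from serum albumin in NaOH at 80 °C. Instead, combine 50 µL of sample with trisodium phosphate (100 µL, 0.4 M), SDS (50 µL, 0.5 M) and zinc acetate (15 µL, 10%). This base gives steadier results than NaOH. Seal and shake the complete mixture at 95 °C for 45 minutes, then assay the washed precipitate as methylene blue. For egg white, confirm with a time course that the yield has leveled off.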